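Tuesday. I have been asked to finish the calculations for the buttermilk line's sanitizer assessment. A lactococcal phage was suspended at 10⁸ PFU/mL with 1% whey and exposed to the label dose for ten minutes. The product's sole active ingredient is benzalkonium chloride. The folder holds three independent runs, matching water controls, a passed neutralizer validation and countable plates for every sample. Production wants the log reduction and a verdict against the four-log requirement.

Can I read lost plaques as inactivated phage here? That reading becomes unsafe when a sanitizer draws infectious particles into clumps, each of which plates as one. Polymeric biguanide can do this even when the neutralizer works. With that chemistry, I would want several contact times and full dilution series to look for erratic rises and falls.

This product contains only benzalkonium chloride as its active. Although it is also cationic, it is a quaternary ammonium compound that gives consistent inactivation curves with these phages. The ordinary calculation is adequate, and I have no reason to request new time courses or microscopy.

I will divide each plaque count by the volume plated and the total dilution, including the neutralizer step. For each run, I will take log₁₀(water control titer ÷ treated titer). Then I will report the three values with their mean and spread and compare them with four logs. The verdict will name the isolate, dose, soil and contact time, since another phage could be much more tolerant.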